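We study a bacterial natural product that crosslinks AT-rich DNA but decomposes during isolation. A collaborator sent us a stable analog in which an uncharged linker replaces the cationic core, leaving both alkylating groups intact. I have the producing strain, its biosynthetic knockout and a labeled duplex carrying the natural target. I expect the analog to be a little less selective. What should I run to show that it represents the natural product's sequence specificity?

Allow for the preference to be reversed. A cationic core can hold a molecule in an AT-rich groove while clashing with guanine amino groups at other sites. Without it, the remaining scaffold's preferences take over, and your natural target could be among the analog's worst substrates. Support for this is slim and does not isolate the linker as the cause, so test it directly.

Build matched, single-site duplexes with one or two GC substitutions at central, reacting and flanking positions. Treat them all with analog, producer and knockout, at the same pH if possible. Set each agent's exposure below saturation on its own best duplex. From denaturing gels, calculate crosslinked signal over crosslinked plus uncrosslinked signal, then rank sites separately for each agent.

Map adducts by heat depurination, piperidine cleavage and fragment analysis, even where no crosslink appears. Check the intact crosslinked duplex's mass too, although isomers will look identical. Accept the analog only if it reproduces the ranking and reacting bases and rejects the sites that the natural product rejects.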